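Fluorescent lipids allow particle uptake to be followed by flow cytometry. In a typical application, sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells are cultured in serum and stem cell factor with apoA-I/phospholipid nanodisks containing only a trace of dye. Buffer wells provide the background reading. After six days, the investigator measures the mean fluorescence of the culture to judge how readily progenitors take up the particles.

Six days of exposure is long enough for the disks to change the population being measured. Even without cargo, they can increase total and absolute LSK numbers, with no detectable stabilization of β-catenin. HDL's reputation for suppressing progenitors, earned largely in vivo and under LDL stimulation, is a poor guide here. Additional divisions dilute the dye, while a whole-culture mean mixes LSK cells with their differentiated progeny. Dim cells may therefore have taken up plenty of label.

Take an early reading, before substantial division, and report background-corrected signal per cell within each gate at every time point. Alongside the labeled wells, grow buffer wells and unlabeled-disk wells, matching disk composition and dose, residual detergent and feeding.

Count viable cells and multiply by their LSK fraction to obtain LSK number. For both counts, divide unlabeled disks by buffer within each experiment and use paired comparisons across experiments. This checks locally an effect for which evidence remains sparse. If a cargo is added later, divide its counts by the empty-disk counts to avoid crediting it with carrier-driven growth.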